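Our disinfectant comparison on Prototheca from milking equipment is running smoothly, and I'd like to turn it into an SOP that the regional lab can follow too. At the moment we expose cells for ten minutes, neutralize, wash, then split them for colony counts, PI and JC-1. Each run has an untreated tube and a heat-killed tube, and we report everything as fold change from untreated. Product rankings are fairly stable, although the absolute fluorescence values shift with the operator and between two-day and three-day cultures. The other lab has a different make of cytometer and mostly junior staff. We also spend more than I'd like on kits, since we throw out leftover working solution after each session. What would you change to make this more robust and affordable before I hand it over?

I'd make colony counts the deciding result and drop JC-1. It is sensitive to loading and culture age, transfers poorly between cytometers and adds little to a test of killing. In P. wickerhamii at least, a depolarizing control can even raise red/green instead of lowering it.

1. Report log10 reduction against the untreated tube, with a detection limit. A 4-log reduction is the usual yeasticidal benchmark, and EN 1657 is a useful template.
2. Fix the strain, culture age (say 48 hours), inoculum, temperature, water hardness and milk soil. Start from frozen stocks and count plates at a set time, such as 72 hours.
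3. Validate the neutralizer for each product, showing that it stops the disinfectant and is itself harmless. Carryover exaggerates killing.
4. Keep PI as an optional quick check, reported as percent positive, which transfers better than fold change. Each lab should set gates from its own untreated and heat-killed tubes. PI can't resolve a 4-log kill.
5. Buy PI as a standalone stock and dilute only the day's volume. If you keep JC-1 for research, freeze single-use DMSO aliquots and add a CCCP tube, since heat-killed cells don't validate the dye. Don't read the ratio as membrane potential unless CCCP clearly lowers it in your isolates.
6. Include a reference disinfectant at a partly lethal dose in every run, with an acceptance range, to reveal drift.

Before handover, have both labs test the same three blinded products on three days, aiming to agree within about half a log. Watch a junior colleague follow the draft unaided, and rewrite wherever they hesitate.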